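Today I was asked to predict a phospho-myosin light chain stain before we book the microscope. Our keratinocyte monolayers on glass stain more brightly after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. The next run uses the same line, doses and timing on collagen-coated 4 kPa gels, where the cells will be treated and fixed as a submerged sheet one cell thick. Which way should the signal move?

I would doubt the glass result if I were predicting stratified epidermis, where these cytokines can lower myosin phosphorylation, possibly because the upper cells depend on junctions that inflammation weakens. Our gel cultures, however, are one cell thick and anchored to matrix. They are still monolayers, and monolayers keep the increase from 0.5 to 50 kPa. I will therefore predict a rise and book the session. As usual, I will subtract background and divide mean treated intensity by that of untreated cells on matching gels.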